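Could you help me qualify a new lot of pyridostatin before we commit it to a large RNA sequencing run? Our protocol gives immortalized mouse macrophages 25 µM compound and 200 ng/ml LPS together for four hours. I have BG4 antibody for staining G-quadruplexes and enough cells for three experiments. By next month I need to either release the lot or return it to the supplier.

Most people would first stain LPS-treated cells with and without the compound, but that could make you return a good lot. Simultaneous or earlier LPS can wipe out the BG4 increase, although co-treatment still blocks cytokine induction.

Base your decision on unstimulated macrophages instead. Give them 25 µM pyridostatin or vehicle for four hours, then measure BG4 per nucleus. Divide the treated mean by the vehicle mean within each experiment. Three ratios convincingly above one support releasing the lot, even if staining in LPS-treated wells stays flat.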